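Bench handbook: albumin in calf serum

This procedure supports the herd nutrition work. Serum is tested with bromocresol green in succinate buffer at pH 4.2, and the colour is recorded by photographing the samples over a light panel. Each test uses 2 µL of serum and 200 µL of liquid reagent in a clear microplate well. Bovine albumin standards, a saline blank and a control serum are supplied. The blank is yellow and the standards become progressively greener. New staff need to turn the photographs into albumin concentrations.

Most people would keep the established reagent at pH 4.2 and read the unknowns from a standard curve, and that is correct here.

The conventional acidity becomes a concern when dye and buffer are dried on filter paper and rewetted by the sample. Such spots can respond two to three times as strongly with buffer about one unit higher, possibly because their pH differs from that of the stock. In this procedure, the reagent stays liquid in a well and exceeds the sample volume a hundredfold. The reaction therefore takes place at the pH for which the recipe was designed. Raising it would add background colour from unbound dye.

1. Bring the reagent to room temperature and check that it is at pH 4.2, because the colour depends on acidity as well as albumin.
2. Dispense 2 µL of each blank, standard, control and serum in triplicate. Replicates expose pipetting errors, which matter at this small volume.
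3. Add 200 µL of reagent, mix and remove bubbles. Equal volumes give equal light paths, and bubbles distort the image.
4. Photograph after the short, fixed interval in the reagent instructions. Other serum proteins react slowly, so late readings overestimate albumin.
5. Keep exposure, focus and white balance locked, and avoid saturated pixels, so that differences between wells reflect the chemistry.
6. Measure mean red intensity at each well's centre and calculate A = log10(blank intensity/sample intensity). The red channel is used because the dye–albumin complex absorbs there.
7. Fit A = b + mC over the straight part of the standard curve, then calculate each concentration as C = (A − b)/m. Dilute and repeat anything above that range, since camera responses can bend.
8. Report the results if the control falls within its assigned limits. If it fails, check the reagent, timing and lighting before repeating the plate.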